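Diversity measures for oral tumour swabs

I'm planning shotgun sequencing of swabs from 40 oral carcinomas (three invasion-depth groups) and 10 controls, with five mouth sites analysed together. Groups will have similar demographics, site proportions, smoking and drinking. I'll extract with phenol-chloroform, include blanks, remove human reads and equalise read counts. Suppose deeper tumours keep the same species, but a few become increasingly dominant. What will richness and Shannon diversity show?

I start with what each measure counts. Richness counts species present, whatever their abundance, while Shannon diversity also reflects how evenly reads are shared among them. If the species list stays fixed and a few members take over, true richness is unchanged and Shannon diversity falls.

Sequencing only counts what it detects, though, so I wonder whether dominance could push rare species out of sight. Equalising reads wouldn't prevent that. As a rough illustration, if the dominant species rose from 20% to 60% of the community, everything else would halve. With a million microbial reads, a species at 0.01% would drop from about 100 reads to 50 and still be found. Only species already near the detection limit would vanish. A large loss would need extreme dominance, shallow sequencing or a relative abundance cutoff that many species sit just above.

That makes me consider human DNA, which can account for most reads from a tumour swab, particularly an ulcerated one. Equalising after human read removal, as planned, stops this from giving deeper tumours less sampling effort. It could still leave a low common depth: at 10,000 microbial reads, that same rare species would be hit or miss. I'd check that rarefaction curves are flattening at the chosen depth. Pooling five mouth sites will add scatter, but with similar site proportions it is unlikely to create a trend.

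With adequate microbial depth, I expect richness to stay about the same across invasion groups and Shannon diversity to decline with depth of invasion. Any slight dip in observed richness would reflect missed rare species. I'd report Pielou's evenness and the dominant species' shares to show what drives the change, bearing in mind that with about 13 tumours per group, a modest Shannon decline may not reach significance.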